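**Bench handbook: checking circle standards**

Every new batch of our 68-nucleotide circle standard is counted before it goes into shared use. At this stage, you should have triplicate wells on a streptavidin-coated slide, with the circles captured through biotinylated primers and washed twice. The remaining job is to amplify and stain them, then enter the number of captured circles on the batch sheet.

1. Put 15 µl of 50% PEG 4000 in every 50 µl phi29 reaction. At 15%, a captured circle generally becomes one bright, round spot. Without PEG, products flatten into weak, uneven patches that get missed or split.
2. Leave out compaction oligonucleotides, because they yield far fewer spots alone and do not improve on PEG.
3. Incubate sealed and humidified for two hours at 37 °C. Wash twice before staining, as the spots stay compact without PEG.
4. When changing slide type, compare spots at 0, 10, 15 and 20%, because the optimum rests on one surface.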